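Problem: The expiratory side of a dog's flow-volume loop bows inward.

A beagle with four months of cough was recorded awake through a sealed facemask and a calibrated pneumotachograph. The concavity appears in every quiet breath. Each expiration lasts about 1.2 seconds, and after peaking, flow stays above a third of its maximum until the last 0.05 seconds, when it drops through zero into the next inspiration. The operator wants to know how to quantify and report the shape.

Solution: Measure the loop with the conventional scooping index.

Loops become misleading when a dog expels most of its air early and spends the rest of expiration at very low flow, as can happen in severe bronchial collapse. That phase moves so little air that it has to be measured against time. This beagle, however, maintains substantial flow until the moment before it inhales. Its loop represents the whole expiration fairly, so proceed as usual.

1. Confirm that the sensor reads zero without airflow and that inspired and expired volumes agree closely.
2. Choose five to ten steady breaths without coughing, sniffing, panting or head movement.
3. Integrate flow to obtain volume, and plot flow against volume for each breath on the same scales.
4. Read peak expiratory flow and the flow at which half the tidal volume has been exhaled.
5. Divide the peak by the mid-volume flow. A value near 1 means that flow is still close to its maximum halfway through the volume. A deeper scoop after an early peak gives a larger value.
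6. Report the median and range of this ratio, together with tidal volume, respiratory rate and a representative loop. Compare them with values from healthy dogs of similar size recorded on the same equipment.

Describe the finding as repeatable expiratory scooping. If the ratio exceeds your reference range, it supports lower airway obstruction, and bronchitis is one possible cause in a dog with this history.

The shape alone does not establish a diagnosis, and a quiet-breathing recording cannot exclude airway collapse. Pass the result to the attending clinician to interpret alongside the examination and chest imaging, with bronchoscopy and airway sampling if they are indicated.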